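# Splitting reads before HISAT2 changes which ones count as unique

When you split an RNA-seq sample into chunks and align each independently with default HISAT2 settings, some reads that map to several places in an unsplit run are reported as unique. You might expect less evidence per chunk to increase ambiguity, but reported ambiguity falls. The alignment rate rises by under 0.1 percentage point, so validating a pipeline on that number hides the change.

With roughly 8–32 chunks of paired-end reads, secondary alignments (additional placements for a read) fall by up to about a tenth and unique reads rise by 1–2%. The shifts are smaller with single-end reads or fewer chunks. Under 1% of unique reads change position.

HISAT2 reuses splice junctions learned from earlier reads, so each chunk learns its own set. One untested explanation is that chunks miss real junctions, which mainly add alternative placements rather than break ties. Alternatively, the unsplit run may accumulate false junctions that make unique reads look ambiguous. Do not treat extra unique reads as better accuracy, or the unsplit output as the truth.

If your analysis depends on unique reads or their positions, align one representative sample unsplit and at your planned chunk count, with identical version, index, options and threads per process. Repeat the unsplit run to gauge noise. Compare unique reads, secondary alignments, positions and your downstream result. If differences are within noise or too small to matter, keep splitting similar samples. Otherwise, try the remedy below. This check shows whether splitting matters, but not why or whether either output is correct.

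Both explanations involve junction learning, so first try disabling it with `--no-temp-splicesite` and giving every run the same list of trusted junctions. Repeat the comparison with this unproven remedy. Both runs could now agree while missing unlisted junctions, so also compare spliced reads with the default unsplit run. If a meaningful gap remains or junctions you need disappear, align unsplit with default settings.

The effect is established for HISAT2 2.1.0 on deeply sequenced human RNA with reads of about 100 bases. Its size with other data or aligners and its consequences for gene counts or variant calls are uncertain, so check there too.

Running one whole sample per node is fine, as is splitting for an aligner known to treat every read independently. You can also split similar data to estimate alignment rate. When your conclusions depend on which reads map uniquely, keep each sample whole or confirm that splitting preserves your result.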